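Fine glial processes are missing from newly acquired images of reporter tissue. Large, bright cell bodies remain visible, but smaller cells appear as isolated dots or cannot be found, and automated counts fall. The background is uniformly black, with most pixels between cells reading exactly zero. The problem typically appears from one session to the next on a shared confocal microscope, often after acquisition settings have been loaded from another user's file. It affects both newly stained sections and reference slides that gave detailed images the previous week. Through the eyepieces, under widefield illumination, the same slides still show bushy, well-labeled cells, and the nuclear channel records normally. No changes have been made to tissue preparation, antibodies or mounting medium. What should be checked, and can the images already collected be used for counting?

Check the detector offset, or black level, in the reporter channel first. A background of exact zeros suggests that an imported setting is clipping weak signals, removing fine processes while sparing bright somata. The normal widefield view and affected reference slides point to acquisition.

Reload settings from a good image of a reference slide and compare the metadata. Using the range indicator, adjust the offset until background sits just above zero, then set gain so that somata barely avoid saturation. If the processes return, the cause is confirmed.

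Otherwise, check laser power, gain, emission window, dichroic and pinhole (about 1 Airy unit), and disable any background subtraction. Photon counting detectors can legitimately give many zeros, so with these, suspect too little collected light. If known good settings still fail, ask the facility to measure laser output.

The affected images should not be used for counting if the raw files are clipped. Lost values cannot be recovered, and the loss selectively removes small, dim cells. Do inspect the raw pixel values, because a display or export problem is reversible. Otherwise, reimage the slides, using the metadata to identify every affected session. Save a protected settings file and begin each session with a reference slide.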